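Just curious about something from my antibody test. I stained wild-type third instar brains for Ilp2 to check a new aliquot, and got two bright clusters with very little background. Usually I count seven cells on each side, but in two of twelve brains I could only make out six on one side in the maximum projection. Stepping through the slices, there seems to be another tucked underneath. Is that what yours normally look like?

Yes, that's the normal appearance. There are typically seven insulin-producing cells per lobe, packed closely enough that two can merge in a maximum projection. Finding the seventh in the slices explains your count, and bright clusters with little background mean the aliquot is working well.

If you later need exact counts or intensities, a few habits help:

- Count through the stack at about 1 µm spacing, marking cells with Fiji's Cell Counter.
- Add DAPI so you can match each ring of Ilp2 signal to one nucleus.
- Keep the signal below saturation, which otherwise hides the boundaries between neighbours.
- Match feeding conditions, because starved larvae retain Ilp2 and their cells look brighter.

For now, carry on at the same dilution.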